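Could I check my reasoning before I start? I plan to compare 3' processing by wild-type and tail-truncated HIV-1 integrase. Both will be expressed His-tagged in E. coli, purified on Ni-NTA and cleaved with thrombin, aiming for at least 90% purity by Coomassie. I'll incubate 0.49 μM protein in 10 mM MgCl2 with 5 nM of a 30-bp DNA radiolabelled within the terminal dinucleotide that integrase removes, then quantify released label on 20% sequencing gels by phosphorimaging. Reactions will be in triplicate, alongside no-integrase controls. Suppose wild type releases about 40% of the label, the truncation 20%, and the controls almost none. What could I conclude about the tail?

My first question is whether the released label really comes from integrase. An E. coli nuclease could survive Ni-NTA purification, and the no-integrase controls would miss it. To erase the difference, it would have to supply half the wild-type signal while sparing the mutant. However, a 20% sequencing gel separates the authentic dinucleotide from the mononucleotides or ladders that nucleases typically make, so I would see interference on that scale. I'd quantify the dinucleotide band specifically, adding an active-site mutant preparation if the pattern looks ambiguous.

I also wonder about unequal amounts of protein, but purities between 90% and 100% cannot explain a twofold gap. Poorer folding or assembly could, although that may itself be a consequence of losing the tail. With enzyme in roughly hundredfold excess, I'd read the yields as extents of processing rather than turnover rates.

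Given a clean dinucleotide product, I'd conclude that the tail is not essential for 3' processing, but that removing it roughly halves processing under these conditions. That doesn't establish a direct catalytic role, since the tail could instead support DNA binding, multimerisation or stability. A time course and protein titration would help narrow that down.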